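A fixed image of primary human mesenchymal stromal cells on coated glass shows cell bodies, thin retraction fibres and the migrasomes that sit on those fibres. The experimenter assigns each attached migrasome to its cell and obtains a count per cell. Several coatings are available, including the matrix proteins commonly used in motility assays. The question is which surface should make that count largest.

Fibres form wherever membrane withdraws from an anchored point, whether behind a crawling cell or around a stationary one. Therefore, attached count = migrasomes from crawling + migrasomes from stationary retraction − migrasomes lost. Picking fibronectin for motility considers only the first term. Firmer anchoring could raise the second or reduce the third, which probably explains why poly-L-lysine can outyield fibronectin, laminins and collagen IV. Hence, begin with poly-L-lysine at 5 µg/cm² and count around entire cells at 24 hours. Because the evidence is slim, verify its advantage against equally dosed fibronectin using median counts.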